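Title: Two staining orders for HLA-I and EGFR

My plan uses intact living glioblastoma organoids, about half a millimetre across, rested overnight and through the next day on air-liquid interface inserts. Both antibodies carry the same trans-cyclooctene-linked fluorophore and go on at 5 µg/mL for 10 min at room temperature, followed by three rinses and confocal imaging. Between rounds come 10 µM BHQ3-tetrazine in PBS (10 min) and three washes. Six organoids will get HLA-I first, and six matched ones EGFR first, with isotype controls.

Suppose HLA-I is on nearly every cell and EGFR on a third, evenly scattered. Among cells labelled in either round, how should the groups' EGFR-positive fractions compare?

The fractions should be about the same, at roughly one third in both groups.

HLA-I marks nearly every cell that the antibodies reach, so the cells labelled in either round are essentially the whole accessible population. EGFR is on a third of these. The antibodies recognise different proteins, so the first should not appreciably block the second, and the brief interval at room temperature leaves little time for expression to change.

Ten minutes will label mainly the outer cell layers of a half-millimetre organoid. However, each antibody gets the same concentration and time whichever round it is in, so both groups sample the same shell. Because EGFR-positive cells are evenly scattered, that shell should be representative. A modest difference in how far the two antibodies penetrate could shift the fraction somewhat, but it would do so equally in both groups.

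The shared fluorophore could create an order effect if HLA-I signal survived into the EGFR round, making EGFR-negative cells look positive. That would require substantial failure of quenching, which is unlikely here. The tetrazine reaction is fast, the quencher is at roughly 300 times the antibody's staining concentration, and a small molecule given ten minutes will readily reach the superficial cells that an antibody reached in the same time.

You can therefore use either order, expecting only ordinary variation between organoids.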